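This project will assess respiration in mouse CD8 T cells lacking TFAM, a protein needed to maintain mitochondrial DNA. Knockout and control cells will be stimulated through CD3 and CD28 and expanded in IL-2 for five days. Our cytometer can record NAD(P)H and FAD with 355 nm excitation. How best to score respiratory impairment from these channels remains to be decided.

Before choosing a score, consider that these cells will divide many times without a working component. Cells in that position may remodel their metabolism, and cannot be assumed to resemble normal cells that have just been inhibited.

A score modelled on acute inhibition would count low FAD/(NAD(P)H+FAD) as impairment. If the knockout prevents T cells from accumulating NAD(P)H on stimulation, it could classify the most affected cells as the healthiest.

There is reason to suspect this, because activated mouse B cells with faulty mitochondrial DNA replication can hold NAD(P)H near resting levels and exceed controls in ratio, despite lower respiration. The cause is uncertain, the evidence across laboratories conflicts, and T cells could shift either way.

I would therefore pilot a score based on the response to a challenge. Prepare resting and stimulated cells of each genotype, and equilibrate them for 45–60 minutes both with and without glucose. Record the two channels, add oligomycin over a range around 10 µM, and follow NAD(P)H until it stabilizes. Respiring cells should show an increase, and impaired ones little change. Compare the outcome with oxygen consumption, and only then assign a meaning to the baseline ratio.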